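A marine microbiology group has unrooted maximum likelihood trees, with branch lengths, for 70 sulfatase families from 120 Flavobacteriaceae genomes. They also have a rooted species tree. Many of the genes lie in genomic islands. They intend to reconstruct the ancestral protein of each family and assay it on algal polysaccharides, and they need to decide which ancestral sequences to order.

The ancestor sits at the root, so the order depends on rooting.

A branch's length is rate multiplied by time. Whichever genomes carried them, present-day genes i and j have had equal time to diverge from their ancestor a. With similar rates, path lengths therefore satisfy d(a,i) ≈ d(i,j)/2. Choose the root that minimizes the root mean square of 2d(a,i)/d(i,j) − 1 over all leaf pairs. This is minimal ancestor deviation (MAD), and it weakens as rates become unequal.

Reconciliation instead relies on agreement with the species tree, which transfers and reconstruction errors erode. Heavy transfer pushes its roots toward the tips, so the supposed ancestor could be a recent protein.

Root by MAD first, then reconcile and divide transfers by leaves. Above roughly 0.05, or 0.1 for nearly error-free trees, reconstruct at the MAD root. At lower values, reroot by parsimony with loss/duplication/transfer costs of 1/2/5, which place roots better than 1/2/3. The cutoffs are approximate, so reconstruct borderline families under both roots before ordering.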